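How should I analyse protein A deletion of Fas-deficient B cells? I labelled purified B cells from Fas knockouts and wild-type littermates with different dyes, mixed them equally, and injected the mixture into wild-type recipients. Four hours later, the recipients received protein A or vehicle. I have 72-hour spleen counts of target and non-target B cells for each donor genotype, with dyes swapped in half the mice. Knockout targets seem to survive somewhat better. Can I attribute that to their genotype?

You can, provided the difference holds up in the usual paired analysis.

Protein A acts through complexes with circulating IgG, which causes trouble when knockout and wild-type animals each supply their own. Their antibody amounts or subclasses may differ, so a weak response may reflect poor complexes. Such experiments need the same IgG given to both strains before challenge.

Your two genotypes, however, sat together in each wild-type recipient. They met the same IgG and the same complexes, so the antibody pool cannot explain a difference between them. You need no supplemented groups, and can proceed as follows.

1. Gate live donor B cells, separate them by dye, and identify targets and non-targets using the same rules throughout. Make sure target identification is not obscured by protein A already bound to the cells.
2. Calculate recovery for each population as the number recovered divided by the number injected.
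3. Average target recovery in the vehicle recipients separately for each donor genotype. This allows for differences in homing or survival without treatment.
4. In every treated mouse, calculate each genotype's depletion as 1 − (target recovery / corresponding vehicle mean).
5. Subtract knockout depletion from wild-type depletion within each mouse. Report the mean difference with a confidence interval. Treat the recipient as the unit, and carry through the uncertainty in the vehicle means, for example by resampling whole mice in both arms.
6. Check that non-target cells were spared and that both dye assignments give the same direction of effect.

Your harvest time is suitable, since deletion is normally complete by 72 hours, whereas early counts can reflect its speed.

If the interval lies above zero, report that Fas-deficient B cells are less susceptible to protein A in a wild-type host. If it spans zero, say that a difference was not established and state how large an effect remains compatible with the data. Either conclusion concerns the transferred cells, since all your recipients had Fas.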